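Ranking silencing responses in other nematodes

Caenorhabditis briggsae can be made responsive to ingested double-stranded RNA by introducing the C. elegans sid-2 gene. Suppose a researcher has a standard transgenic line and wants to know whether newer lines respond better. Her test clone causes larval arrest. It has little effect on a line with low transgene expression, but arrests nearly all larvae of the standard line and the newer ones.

Most people would first dilute the bacteria in twofold steps. Yet nearly complete arrest can reflect knockdown barely above a threshold. With a marginal clone, cutting the dose by a third may almost abolish the phenotype, so the first halving can overshoot the informative range.

A better pilot concentrates on small reductions. Density-matched RNAi and empty-vector cultures are combined so that RNAi culture supplies 100%, 85%, 75%, 67% and 50% of the volume. The working mixture is the strongest that arrests roughly 5–20% of the standard line. Such a low baseline suffices because only improvement is sought. An abrupt fall calls for an intermediate mixture, while persistently high arrest at 50% justifies further dilution.

All lines are then compared on one plate batch, each with vector-only controls. Uniformly absent or complete arrest requires a new dose, and any advantage should be confirmed with another weak clone.

This range rests on sparse C. elegans evidence, so the pilot must establish whether it transfers. Potent clones still warrant widely spaced dilutions.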